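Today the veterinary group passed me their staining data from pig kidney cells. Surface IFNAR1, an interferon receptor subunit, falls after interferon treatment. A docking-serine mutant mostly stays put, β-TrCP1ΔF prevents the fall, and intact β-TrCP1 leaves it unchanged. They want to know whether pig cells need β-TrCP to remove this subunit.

Breaking a site and masking it both exclude whatever binds there, and intact β-TrCP1 might simply detach sooner. I can therefore claim only that the motif matters. I need wild-type and mutant IFNAR1 side by side in parental cells, cells with both β-TrCP genes deleted, and add-back cells. Mutant-like behavior after deletion, reversed by add-back, would establish ligase dependence. A remaining gap would suggest another route. Removal that survives siRNA could merely reflect leftover ligase. The precedent, HIV-1 Vpu, is contested, so I will check this in their cells.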